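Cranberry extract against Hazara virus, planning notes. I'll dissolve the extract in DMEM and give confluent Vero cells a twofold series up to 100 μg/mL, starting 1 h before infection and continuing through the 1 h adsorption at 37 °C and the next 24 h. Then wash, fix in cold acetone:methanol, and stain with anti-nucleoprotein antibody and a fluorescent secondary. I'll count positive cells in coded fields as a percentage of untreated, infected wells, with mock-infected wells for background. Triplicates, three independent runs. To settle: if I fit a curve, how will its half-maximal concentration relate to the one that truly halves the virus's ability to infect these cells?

Let's trace what could separate our count from true infectivity. Damaged cells could detach or make less nucleoprotein, mimicking inhibition. To shift the curve much, though, that damage must be substantial near its midpoint. Confluent Vero cells are hardy, and a day at up to 100 μg/mL is a modest exposure. Cranberry polyphenols plausibly hinder attachment well below toxic doses, so we wouldn't expect toxicity to dominate. A nuclear counterstain and an uninfected viability plate would confirm that.

Next, a cell scores once however many virions infect it. If 20% of untreated cells are positive, halving the count takes about 53% inhibition, a negligible distortion. At 90% positive, it takes about 74%, inflating our estimate roughly threefold for an ordinary slope. We avoid that with a moderate inoculum.

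Finally, secondary spread could compound inhibition and lower our estimate. Within 24 hours, however, progeny have limited time to emerge and make new cells stain, so this should be minor unless we see large foci.

We should therefore expect the fitted concentration to approximate the one that truly halves infection, provided untreated wells are below roughly 30% positive. It describes continuous exposure, without identifying which step the extract blocks.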